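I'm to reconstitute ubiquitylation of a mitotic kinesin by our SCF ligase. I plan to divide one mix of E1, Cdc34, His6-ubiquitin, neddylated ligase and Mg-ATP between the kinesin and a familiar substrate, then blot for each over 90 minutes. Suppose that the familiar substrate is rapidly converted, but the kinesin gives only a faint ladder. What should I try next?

Most people would suspect a dead enzyme, but rapid conversion of the other substrate by the same mix would exclude that. What remains untested is whether an altered reactant suits this particular partner. A few added residues can spoil one interaction while the rest of a molecule's behaviour looks healthy. I think of human TRPM2, an ion channel that travels normally to the membrane with a triple HA tag on its end, yet responds poorly, probably because the tag upsets the neighbouring gating domain.

My altered reactant is ubiquitin. If its tag interferes only with the kinesin, I could waste weeks remaking a perfectly good substrate.

His6-ubiquitin can indeed suppress one substrate strongly and spare another of the same ligase, though the examples are few and unexplained. So I'll first run both substrates with tagged and untagged ubiquitin, each at 75 µM, changing nothing else. If only the kinesin improves, I'll redo the comparison untagged. If both improve similarly, I'll suspect a general tag or stock defect. Only if neither improves will I turn to E2 choice, folding, binding or priming.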